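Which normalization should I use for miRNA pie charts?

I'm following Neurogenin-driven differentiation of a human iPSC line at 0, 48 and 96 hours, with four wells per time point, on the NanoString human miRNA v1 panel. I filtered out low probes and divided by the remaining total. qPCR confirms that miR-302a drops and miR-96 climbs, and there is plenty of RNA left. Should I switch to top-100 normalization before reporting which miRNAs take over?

Rescaling a sample won't change its pie or restore a missing slice. Open the unfiltered file and look up the miRNAs you expect in neurons, especially miR-124. The v1 panel can read it as background even when qPCR suggests it makes up most of the pool. Your two confirmations cannot rule that out.

Run miR-124 qPCR on all twelve RNAs alongside miR-302a and miR-96. Those two can serve as anchors wherever they are well above background, even though they change over time. If miR-124 was missed, use counts normalized to the positive controls to calculate:

miR-124 estimate = anchor counts × 2^(anchor Cq − miR-124 Cq).

For example, crossing threshold four cycles before an anchor implies 16 times its count. Average the two estimates per well, replace the failed value, and redraw every slice from the new total. Label miR-124 as qPCR-derived and approximate, and show how much the anchors disagree.

The evidence for this failure is thin and its cause unknown. You can check your kit by running synthetic miR-124.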